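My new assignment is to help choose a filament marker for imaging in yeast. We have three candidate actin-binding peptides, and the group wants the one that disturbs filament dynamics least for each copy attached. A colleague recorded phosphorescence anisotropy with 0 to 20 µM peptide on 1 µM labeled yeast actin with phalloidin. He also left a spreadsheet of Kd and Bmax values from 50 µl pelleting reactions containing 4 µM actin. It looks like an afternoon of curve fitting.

Thinking it over, I see that a peptide could look gentle simply because little of it is attached. The spreadsheet cannot exclude that, since its apparent constants describe actin four times as concentrated as in the cuvette. If real occupancy is half my estimate, I will report half the real disturbance, and replicates will repeat the error. I must account for depletion, but ignoring it would underpredict binding at lower actin, so correcting it cannot cure an overprediction.

First, and most importantly, I need new cosedimentation at 1 µM actin, matching the label, phalloidin, buffer and temperature. All three peptides go in, because agreement for one would not vouch for the others. Using 200 µl keeps the amount of actin per tube unchanged.

Second, I will cover 0 to 20 µM and take v, peptides bound per protomer, solely from these samples. Drawing the spreadsheet's predictions on top will show which ones held. There is little evidence on how often they fail, and no known mechanism, so twofold is only a plausible error.

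Third, I will turn each decay's initial and final anisotropies into an amplitude with θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

Fourth, I will fit θ(v) = θsat − (θsat − θ0)(1 − v)^n. Here θ0 belongs to bare actin, θsat to saturated actin, and n roughly counts the protomers each peptide influences. I will call an effect cooperative only if this clearly beats a straight line.

Fifth, my table will list maximal restriction, θ0 − θsat, separately from n. Their product is the disturbance per copy under sparse decoration, which is how we would use a marker.

Finally, bundles could also restrict motion. I will check turbidity and FRET between separately labeled filaments, with 20 mM MgCl2 as the positive control, remembering that loose bundles can escape FRET. Then I can recommend a peptide.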